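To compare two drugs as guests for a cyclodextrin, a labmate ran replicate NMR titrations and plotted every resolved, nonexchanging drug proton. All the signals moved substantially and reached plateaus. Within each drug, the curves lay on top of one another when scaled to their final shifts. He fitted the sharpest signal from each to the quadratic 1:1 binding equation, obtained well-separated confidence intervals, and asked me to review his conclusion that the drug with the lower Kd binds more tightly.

His conclusion stands. Relying on one signal can mislead when protons within a molecule give different apparent constants, often because some barely move or never approach saturation. Here every shift is large and saturating, and the scaled curves coincide. Since curve shape determines Kd at these concentrations, any proton would give essentially the same answer. A shared fit might improve precision, but there is no disagreement for it to settle. He should report the two constants with their replicate intervals as planned and include the overlaid curves.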